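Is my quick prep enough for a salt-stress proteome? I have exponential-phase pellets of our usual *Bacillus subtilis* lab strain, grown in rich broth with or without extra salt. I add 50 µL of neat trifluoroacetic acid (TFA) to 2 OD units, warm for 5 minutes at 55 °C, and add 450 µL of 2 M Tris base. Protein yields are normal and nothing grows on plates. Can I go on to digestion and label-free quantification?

Best answer: The depth you get from acid lysis depends on the species, and Gram staining does not predict it. *Staphylococcus aureus* can lose most of its peptide identifications with this treatment while yield and killing look fine, so it should be bead-beaten. Unfamiliar organisms need a side-by-side check.

You have growing *Bacillus* cells, for which TFA gives depth similar to bead-beating, so carry on. Reduce, alkylate, dilute and digest with trypsin, then desalt and run equal peptide loads with your normal quality checks. There is no reason to change your lysis.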